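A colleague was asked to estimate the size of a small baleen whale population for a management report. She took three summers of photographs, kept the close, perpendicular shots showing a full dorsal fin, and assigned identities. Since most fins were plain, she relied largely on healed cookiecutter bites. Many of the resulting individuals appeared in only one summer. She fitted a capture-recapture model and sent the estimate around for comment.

The identities need rechecking before this estimate goes out. Her filter suits fin outlines, yet her evidence is indented scars, which oblique pictures can reveal more clearly. If discarded frames connect two entries, one whale has become two, recaptures are undercounted, and abundance may be inflated.

She should first restore all frames with discernible features, whatever their range, angle, or fin coverage, and keep clear pictures of unmarked whales. She should then rate body images by adding focus (1, 4, or 9) to contrast (1, 3, or 9), where lower is better and poor begins at 12. Angle and fin obstruction should count only toward a second rating for fins.

Next she should rematch, starting with whales seen once. Merging entries requires two reviewers, a conspicuous feature, and multiple body marks wherever fins are uninformative. Any genotypes provide an independent check. Neither the gain in matches nor the rate of scar loss is known, so she should count the merges and examine scar persistence on whales with recognizable fins.

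Finally, she should refit using a separate subset chosen by uniform quality criteria, independent of how heavily marked each whale is.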